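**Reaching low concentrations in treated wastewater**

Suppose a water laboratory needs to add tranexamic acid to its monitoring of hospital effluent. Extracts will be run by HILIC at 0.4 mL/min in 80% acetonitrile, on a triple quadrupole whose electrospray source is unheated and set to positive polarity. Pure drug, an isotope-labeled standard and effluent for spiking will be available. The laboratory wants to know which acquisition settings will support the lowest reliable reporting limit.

**What to expect:** A method built on [M+H]⁺ will make the drug look poorly ionized. Most of its signal lies 41 units higher, in the acetonitrile adduct [M+ACN+H]⁺. At this flow and composition, expect the adduct to be over a hundred times as intense.

**What to do:**

1. Locate the signal before tuning anything. Pass a standard through the column at working settings, acquire full scans, and check whether m/z 199 co-elutes with 158. Avoid judging by flow injection, which inflates the ratio of [M+H]⁺ to adduct as much as twofold.
2. Track the absolute intensity of each ion whenever you change gas or flow. A larger share can come with a smaller total.
3. If the adduct is large, set 199.3 → 95.1 for quantification and 199.3 → 123.2 for confirmation. A working starting point is 75% acetonitrile and 25% aqueous ammonium bicarbonate (10 mM, pH 7.4) at 0.1 mL/min, with 1.5 L/min nebulizing gas, 18 L/min drying gas and the desolvation line at 280 °C.
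4. Calibrate on area ratios to the labeled standard's adduct. Do not count on adduct quantification without that standard.
5. Measure low-level spiked effluent with both precursors in a single batch, including unspiked effluent to account for drug already present. The adduct is known to work in plasma, and this step tests it in your matrix and on your instrument.
6. Extend the calibration to your intended reporting limit and verify accuracy there.

**If your procedure requires [M+H]⁺:** Slow the LC flow to raise its share, and lower the nebulizing gas, accepting a loss of total signal. Cutting acetonitrile to 50% sacrifices HILIC retention and brings [M+H]⁺ to only about a third of the adduct.

**Decision:** Retain [M+H]⁺ if your scan shows little adduct. Otherwise, use the precursor with the better signal-to-noise, accuracy and precision in the low effluent spikes.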